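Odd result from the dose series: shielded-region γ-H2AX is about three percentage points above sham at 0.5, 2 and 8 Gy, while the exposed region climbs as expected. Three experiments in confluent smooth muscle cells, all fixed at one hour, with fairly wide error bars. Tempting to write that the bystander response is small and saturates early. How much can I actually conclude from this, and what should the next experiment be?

You can say that any shielded-region increase at one hour looks small under your handling, with no dose dependence detected between 0.5 and 8 Gy. Saturation goes too far, because you have no points on the rising part and wide error bars could hide a slope.

First calculate the difference from matched sham within each experiment, and put 95% confidence intervals on the average excess and the dose slope, using n = 3. If the excess interval includes zero, the effect itself is unproven. If all doses share a sham, one low baseline could produce the whole plateau. The flatness does argue against scatter or leakage, which should grow across a sixteenfold dose range.

If you move dishes between exposure and fixation, three points may be an underestimate. Movement probably dilutes the local messengers that relay the signal, and transported shams have no such signal to lose. This is uncertain in smooth muscle, so compare moved and stationary dishes at one dose, each with shams.

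Next I'd run sham, 0.02, 0.05, 0.1, 0.2, 0.5 and 2 Gy, keeping dishes warm and still from exposure to fixation if possible, with duplicate shams matched for handling and time out of the incubator. Include fully shielded dishes at the top dose, and measure under the shield with film. Size the study from your present variance, expecting perhaps five or six experiments, and score at least 1,000 nuclei per condition blind, at fixed distances from the edge. Add EdU, since a small shift in S phase fraction could account for three points of γ-H2AX.

If that is too much, confirm the effect with sham, 0.1 and 2 Gy first, adding a four hour fixation. A reproducible rise followed by a plateau would justify saying it saturates.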